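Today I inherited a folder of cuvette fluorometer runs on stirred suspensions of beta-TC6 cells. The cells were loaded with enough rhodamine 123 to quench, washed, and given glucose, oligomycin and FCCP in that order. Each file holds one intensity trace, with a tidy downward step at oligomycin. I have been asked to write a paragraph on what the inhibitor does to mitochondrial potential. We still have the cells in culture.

Convention would have me call that step hyperpolarization, yet the detector mostly sees mitochondria, whose glow oligomycin can reduce without changing potential. I cannot unmix these traces, so I will leave the step uninterpreted.

I need microscopy. I will spatially high-pass filter the new movies and use their maximum projection over time to find nuclear patches that mitochondria never visit. Their unfiltered brightness, minus background and divided by baseline, will report cytosolic dye. If the filtered mitochondria fade while those patches stay level, I have no hyperpolarization to write up.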